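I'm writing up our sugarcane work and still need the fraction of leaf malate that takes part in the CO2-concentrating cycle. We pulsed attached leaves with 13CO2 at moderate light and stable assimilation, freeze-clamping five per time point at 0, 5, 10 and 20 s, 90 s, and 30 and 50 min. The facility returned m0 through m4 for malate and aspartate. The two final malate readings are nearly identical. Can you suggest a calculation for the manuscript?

Fit a straight line to malate m0 against aspartate m0 for the leaves clamped within 20 s, then subtract its intercept from 100. Enter both unlabelled fractions as percentages, and do not average the replicates. An intercept of 82, for example, would mean that 18% of the malate is active. Quote the confidence interval too.

This works because both acids come from the same oxaloacetate, and nearly all aspartate serves photosynthesis. Extending the line to zero unlabelled aspartate shows how much malate would remain untouched once the cycle was fully labelled. Your 30 and 50 min leaves have had time to label other malate as well, so their agreement establishes only the most the cycle could contain.

Make sure aspartate m0 heads towards zero in one phase and the early residuals show no curve. A large inactive aspartate pool would inflate your answer, while malate turning over more slowly than aspartate would lower it.

Not every lab's data suggest a large gap between the two approaches. Work out 100 minus late malate m0 as well, and show readers how they compare in your cane.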